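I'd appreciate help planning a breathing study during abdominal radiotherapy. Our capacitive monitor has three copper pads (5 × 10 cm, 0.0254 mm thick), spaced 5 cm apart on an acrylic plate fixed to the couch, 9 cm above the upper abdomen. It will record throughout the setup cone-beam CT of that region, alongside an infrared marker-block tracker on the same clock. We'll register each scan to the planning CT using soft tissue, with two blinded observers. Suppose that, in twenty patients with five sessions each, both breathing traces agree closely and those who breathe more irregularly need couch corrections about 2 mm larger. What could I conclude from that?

You could conclude that the capacitive monitor follows external breathing motion about as well as the infrared tracker during cone-beam CT, and that more irregular breathing is associated with roughly 2 mm larger setup corrections in these patients.

Since the pads sit in the beam, it is reasonable to ask whether they could distort the registration. However, 0.0254 mm of copper removes only about 3–5% of a typical imaging beam crossing it face-on, roughly the effect of 2 mm of tissue. Attenuation is greater in the few nearly edge-on views, but the resulting streaks should lie mainly along the plane of the foil, 9 cm clear of the patient. The same plate is also present for regular and irregular breathers. It is not a credible source of a 2 mm difference between them, and I would keep the arrangement.

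Two independent sensors agreeing makes the irregularity measure believable, and blinding keeps the observers' expectations out of the corrections. Define irregularity in advance, and analyse the five sessions as repeated measurements within twenty patients, reporting the difference with its confidence interval and the agreement between observers.

The finding is an association with the correction required, so it does not by itself show that coaching would shrink those corrections. It would support using the monitor to identify patients who may need closer image guidance or motion management.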